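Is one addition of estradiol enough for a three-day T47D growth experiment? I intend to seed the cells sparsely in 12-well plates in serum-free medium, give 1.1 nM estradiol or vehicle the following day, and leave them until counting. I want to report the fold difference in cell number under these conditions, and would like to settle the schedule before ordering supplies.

Yes, your schedule is fine. The time to worry about a single addition is when ER-positive breast cancer cells grow in serum. There, something they release into unchanged medium raises baseline growth and blunts the extra response to estradiol, so complete daily replacement is the default. Your T47D cells will be sparse and in serum-free medium, and under those conditions replacement does not improve the response. Add the estradiol or vehicle once, count after three days, and report the mean estradiol count divided by the mean vehicle count.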